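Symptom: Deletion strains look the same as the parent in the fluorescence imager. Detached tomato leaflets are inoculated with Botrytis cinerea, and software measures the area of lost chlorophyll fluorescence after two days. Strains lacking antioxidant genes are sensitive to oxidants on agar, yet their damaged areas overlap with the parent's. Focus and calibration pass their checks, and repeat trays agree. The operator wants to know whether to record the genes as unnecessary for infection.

Likely cause: The leaflets may be concealing a real defect. Mutants in reactive oxygen detoxification can look almost normal on detached tomato and be clearly weakened on attached leaves of other plants. The camera records only the damage that occurs, so adjusting thresholds or adding trays will not solve this.

Remedy:

1. Confirm that independent transformants agree and that germination and growth are normal without stress.
2. Change what goes under the camera. Test all strains simultaneously on tomato and on attached bean, Nicotiana benthamiana and Arabidopsis. This step matters most. Allow three runs, five plants per host and at least three sites per plant and strain.
3. Use ungerminated conidia at 100,000/mL, because pregerminated spores tolerate oxidants better. Bean and tomato receive 20 µL of Gamborg's B5 with 25 mM glucose. Arabidopsis needs B5 with 50 mM glucose and 0.3% agar. On N. benthamiana, set spore-bearing water-agar plugs over 10 µL of the bean medium.
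4. Image at 48–60 hours, checking the outlines by eye for each species. Subtract the droplet area and divide by the parent's mean for that host and run. Count sites without lesions too, since the software may skip them.
5. Model strain, host and strain × host, allowing for run and plant. Give separate results for each host if the interaction is supported.
6. Image infections on wild-type and RBOHD activation-impaired Arabidopsis. Avoid the knockout, whose growth and defence hormones are altered. Divide the mutant/parent ratio on impaired plants by that on normal plants, since the parent also gains a little. A confidence interval above one implicates the host's oxidative burst. Expect incomplete rescue.

If no defect appears, record the gene as dispensable in those assays only. Evidence for the host ranking is limited, so pilot your own cultivars, and image attached beside detached tomato leaves to check whether cutting contributes.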